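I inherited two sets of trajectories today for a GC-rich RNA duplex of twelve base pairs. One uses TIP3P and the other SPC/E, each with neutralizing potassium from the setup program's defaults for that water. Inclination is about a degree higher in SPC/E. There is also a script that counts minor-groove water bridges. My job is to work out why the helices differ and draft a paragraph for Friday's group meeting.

A quick plot of bridges against inclination would credit hydration with something the ions probably did. Those defaults load different K⁺ parameters, and the SPC/E version tends to gather more at phosphates and in the major groove. Bridges could simply follow the resulting shape.

So I need two more systems: SPC/E with TIP3P's potassium, and the reverse. All four must share box size and ion count, with replicates of about a microsecond. I'll measure inclination over the central eight pairs.

Calling SPC/E A and TIP3P B, and writing I(water, ions), my ion effect is [I(A,A) − I(A,B) + I(B,A) − I(B,B)]/2. Taking that from I(A,A) − I(B,B) leaves water's share. If the swaps disagree beyond replicate scatter, I'll report an interaction.

I'll also count K⁺ by nearest RNA atom, cutting at the distribution's minima around 3.5 and 6.3 Å. Do contacts and inclination move together with the ion set? The evidence behind my expectation is thin, so until I know, Friday's paragraph will call ion parameters only the likely main cause.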